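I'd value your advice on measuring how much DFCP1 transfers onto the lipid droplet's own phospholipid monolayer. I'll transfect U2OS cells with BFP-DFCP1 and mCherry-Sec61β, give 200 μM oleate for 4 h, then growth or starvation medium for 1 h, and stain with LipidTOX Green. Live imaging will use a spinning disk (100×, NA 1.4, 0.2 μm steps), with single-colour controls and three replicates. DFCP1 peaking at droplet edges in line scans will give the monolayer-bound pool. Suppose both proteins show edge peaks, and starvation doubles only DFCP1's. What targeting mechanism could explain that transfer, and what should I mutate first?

Let me first work out what an edge peak contains. Your microscope resolves roughly 250 nm laterally and 600 nm axially, while ER can lie within about 10 to 30 nm of a droplet. DFCP1 on that ER and DFCP1 on the monolayer would give the same peak, and the Sec61β signal tells us ER is there.

Does doubling only DFCP1 rescue the interpretation? It argues against simply having more ER around each droplet. But DFCP1 could concentrate in an ER contact domain while Sec61β stays constant, giving exactly your result with no transfer. Normalising to Sec61β wouldn't separate these possibilities, and a mutant that lost the peak could have lost either kind of targeting.

You would need something like immunogold or APEX2 electron microscopy, looking particularly for label on droplet surfaces free of ER, in both fed and starved cells.

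So I wouldn't choose a transfer mechanism or mutation yet. Your result would show that starvation enriches DFCP1 near droplets, and the next experiment should establish which membrane carries it.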